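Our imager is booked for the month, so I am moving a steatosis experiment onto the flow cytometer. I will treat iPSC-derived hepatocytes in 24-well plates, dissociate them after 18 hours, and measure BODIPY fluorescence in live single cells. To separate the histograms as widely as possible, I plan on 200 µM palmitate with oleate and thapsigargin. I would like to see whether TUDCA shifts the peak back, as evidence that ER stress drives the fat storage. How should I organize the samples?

Organize them around 0 and 50 µM palmitate, even though the peaks will sit closer together. At 200 µM, TUDCA stops lowering lipid in cells that respond to it at 0–50 µM. This is known for one iPSC-derived hepatocyte line, and changing the detector will not restore a difference that the cells no longer show. Your viability dye will not warn you either, because the cells survive the high load.

1. Prepare 0 and 50 µM palmitate media, plus your 200 µM medium for a first comparison in your own setup. Each gets 1 µM thapsigargin and 25 µM oleate. Without any fatty acid, thapsigargin gives you little lipid to measure.
2. Pretreat separate replicate wells with 500 µM TUDCA or vehicle, then add the media.
3. Include a fatty-acid-only sample for each load, a carrier sample and a thapsigargin-only sample. Hold albumin constant across them all.
4. Harvest at 18 hours. Count cells from each well, or nuclei in parallel wells, since a live gate conceals cell loss.
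5. Stain equal cell numbers and record median BODIPY fluorescence in live singlets at fixed settings. Allow for a low-load lipid signal around one-third to one-half of the high-load one.
6. For each load, take cocktail minus fatty acids alone as the amount thapsigargin adds. Judge the gap between vehicle and TUDCA against that amount, treating wells as replicates.
7. Choose the working load. A shift only at low palmitate demonstrates masking while leaving its mechanism open, so stay low. A clear shift at your usual load means you can retain it. With no shift anywhere, first establish that thapsigargin increases lipid and that TUDCA suppresses CHOP mRNA at 4 hours.

Once you have a rescue, repeat that condition with a pathway knockdown or a chemically unrelated chaperone. Name ER stress as a driver only when this second intervention reduces stress markers as well as BODIPY signal.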